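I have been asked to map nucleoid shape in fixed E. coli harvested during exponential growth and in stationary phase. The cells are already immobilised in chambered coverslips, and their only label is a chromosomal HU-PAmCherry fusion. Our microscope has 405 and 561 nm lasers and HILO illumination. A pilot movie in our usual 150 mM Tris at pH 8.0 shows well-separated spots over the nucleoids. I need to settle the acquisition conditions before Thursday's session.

Would a different buffer buy me more photons? It would if I were imaging these fixed cells by PAINT with a Hoechst conjugate of JF503, JF549 or JF646. Those probes blink by binding and need no switching buffer, yet they are brighter in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 than in PBS. Their binding times stay similar, so avoiding thiol for fear of dark states just gives away precision.

But my only label is PAmCherry. There is no rhodamine probe here to brighten, and reducing buffers can impair photoactivatable proteins. The usual thiol-free Tris is the right choice, and I will run ordinary PALM.

1. I will wash the chambers into 150 mM Tris at pH 8.0 and keep them dark. No probe has to enter the cells, so I can skip permeabilisation.
2. I will add fiducial beads for drift correction and find fields in dim transmitted light, to avoid activating molecules early.
3. I will excite at 561 nm in HILO, let the initial background bleach, and keep the exposure that worked in the pilot.
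4. I will start with very weak 405 nm light and raise it as the unactivated pool runs down, keeping the spots separate. I can stop when few new molecules appear.
5. I will fit the spots, correct drift, and record photons per frame and nearest-neighbour precision. Only then will I merge consecutive localisations of the same molecule.
6. I will image an untagged strain at the same settings to estimate false detections.
7. I will outline the nucleoids by one rule in both growth phases, checking that differences in localisation density are not driving the comparison.

The images will show where HU sits, so I will label them that way. Thursday's buffer stays as it is.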